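Fluorescent nick labelling is meant to measure DNA damage. A polymerase inserts glowing nucleotides at breaks, and the DNA band is scanned on a gel. Unfortunately, fluorescent contaminants in the nucleotide stock can reach the same spot, where they are recorded as damage.

Ion-exchange chromatography can mislead those who study sugar-chain synthesis. One added unit makes a short chain leave the column earlier, and the next makes it leave later, so a lengthened chain may be recorded as unchanged. In both methods, arriving together is mistaken for being the same.

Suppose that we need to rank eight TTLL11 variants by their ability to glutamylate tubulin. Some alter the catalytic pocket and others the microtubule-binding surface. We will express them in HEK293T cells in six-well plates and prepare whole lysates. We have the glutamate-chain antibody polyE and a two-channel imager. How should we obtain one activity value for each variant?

We will be picking one species out of a mixture with a detector that responds to a whole class. Under those conditions, anything of similar mobility joins the count. Tubulin takes the place of the DNA or the starting chain, and its companion is another glutamylated protein. The direction of error has to be learned from the system: this unidentified substrate runs between α- and β-tubulin and stays modified when binding fails. Binding mutants would therefore rank too high.

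The value must come from independently identified β-tubulin, the better substrate of the two subunits in these cells. Use a 10% gel containing 74:1 acrylamide:bis, 375 mM Tris at pH 9 and 0.1% tubulin-separating SDS. Probe with polyE, and locate both subunits by antibody in the second channel. Exclude the middle band, and calculate R as β polyE divided by total tubulin. At comparable enzyme expression, rank the variants by (R_mutant − R_empty)/(R_wild-type − R_empty), where R_empty comes from empty-vector cells.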